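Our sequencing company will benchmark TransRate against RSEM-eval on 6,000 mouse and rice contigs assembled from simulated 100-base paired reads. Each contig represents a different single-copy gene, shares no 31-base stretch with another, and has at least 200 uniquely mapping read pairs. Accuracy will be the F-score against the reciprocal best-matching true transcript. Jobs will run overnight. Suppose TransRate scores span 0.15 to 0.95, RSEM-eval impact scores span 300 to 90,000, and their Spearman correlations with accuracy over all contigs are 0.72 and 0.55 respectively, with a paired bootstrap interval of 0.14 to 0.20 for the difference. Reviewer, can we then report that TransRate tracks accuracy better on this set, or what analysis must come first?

The first thing I would examine is whether your bootstrap interval deserves its narrowness. Contigs often come in related families of isoforms, paralogs and fragments, which makes resampling them individually too optimistic. Yours represent different single-copy genes and share no 31-base stretch, so treating them as separate units is reasonable. The pairing also accounts for both tools being scored on the same contigs.

Next is whether either score is being pushed into an uninformative region. Redundant contigs can compete for reads, and poorly supported contigs can collect at a score floor, letting a block of obvious failures drive a correlation. With at least 200 unique pairs each, TransRate scores starting at 0.15 and entirely positive impact scores, there is no sign of that here. The very different numerical ranges do not matter in themselves, because Spearman correlation uses only ranks.

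RSEM-eval impact does grow with the number of reads a contig explains, so it reflects abundance and length as well as correctness. That could well contribute to its weaker correlation. However, it would explain why the score follows accuracy less closely without making the observation false. Adjusting for read count would answer a different question, whereas your claim concerns the scores as a user receives them.

Finally, the F-score comes from known transcripts and is calculated independently of both tools, while single-copy genes make reciprocal matching fairly unambiguous. Simulation and the pooling of two species limit how far the result generalizes, but your wording already confines it to this set. The difference of 0.17 has an interval comfortably clear of zero.

Yes, with those results you can report that TransRate contig scores track F-score accuracy better than RSEM-eval impact scores on these 6,000 contigs from simulated reads, giving the correlations of 0.72 and 0.55 and the interval of 0.14 to 0.20 for their difference. I am confident in that reading, and no further analysis needs to come first.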